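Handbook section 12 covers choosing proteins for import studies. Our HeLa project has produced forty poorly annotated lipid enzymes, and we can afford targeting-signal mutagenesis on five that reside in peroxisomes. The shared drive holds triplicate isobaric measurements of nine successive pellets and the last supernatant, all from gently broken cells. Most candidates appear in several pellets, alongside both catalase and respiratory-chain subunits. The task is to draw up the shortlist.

1. Keep the mixed pellets in the analysis. Finely stepped spins can give peroxisomes and mitochondria distinct distributions without purifying either, probably because sedimentation rises with diameter squared.
2. Scale each protein's ten values to total one, so that abundance does not drive the match.
3. For each pair of compartments, divide the mean Euclidean distance between their markers by each set's internal mean distance. Values near one mean poor resolution. Experience differs among labs, so this check is required.
4. Merge unresolved classes to avoid false precision. Watch peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion most closely.
5. Train a classifier on the markers and inspect cross-validated F1 scores to learn which labels deserve trust.
6. Shortlist confident peroxisomal calls that also differ from ER and endosomal markers, since either compartment could supply a false lead.
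7. Blot for both organelles before relying on a confirmatory gradient. An 8–18% iodixanol run may resolve them less well than your pellets, although denser gradients after pelleting work in mouse liver, where peroxisomes band denser.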